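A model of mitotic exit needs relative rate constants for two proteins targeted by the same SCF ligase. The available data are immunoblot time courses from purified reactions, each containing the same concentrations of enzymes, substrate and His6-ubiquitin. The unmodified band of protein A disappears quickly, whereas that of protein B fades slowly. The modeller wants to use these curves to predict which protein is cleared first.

Begin with what each curve measures. For an unsaturated, unmodified band U, conversion is 1 − U(t)/U(0). Call its initial ligase-dependent slope v with untagged ubiquitin. With His6-ubiquitin the slope is f × v, where f represents the tag's effect. The existing data therefore give:

observed ratio = (fA/fB) × (vA/vB).

The model needs vA/vB, so fitting these curves directly assumes that fA equals fB. Identical reagents do not ensure this. The tag can severely slow modification of one substrate and leave another untouched, and A's fast reaction says nothing about fB. Replication only measures the same confounded ratio more precisely.

To remove both factors, repeat the time courses with untagged ubiquitin, detect with substrate antibodies, and subtract the slopes obtained without ligase. Use those rates in the model. Run His6-ubiquitin alongside at equal concentration with the same E2, and divide each tagged rate by its untagged rate to obtain f.

The evidence is too slight to supply a standard correction factor. Even with unbiased rates, the predicted clearance order needs testing in cells.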